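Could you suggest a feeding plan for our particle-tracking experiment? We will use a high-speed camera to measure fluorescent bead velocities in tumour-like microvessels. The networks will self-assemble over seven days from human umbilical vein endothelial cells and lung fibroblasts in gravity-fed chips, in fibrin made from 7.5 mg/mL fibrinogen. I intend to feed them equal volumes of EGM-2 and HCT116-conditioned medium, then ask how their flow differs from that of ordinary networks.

An equal mix is the customary choice, but it drives these networks into extreme shapes that cannot be reliably perfused, so you may have few moving beads to track. At two-thirds, cultures often come away from the chamber walls as well. These are qualitative observations, so I cannot tell you what share of chips you would lose. Plan around one-third, which gives perfusable vessels roughly 50% wider than controls.

1. Seed about one million HCT116 cells in 20 mL of DMEM with 10% serum, and collect the medium after five days.
2. Give the chips complete EGM-2 for 24 hours, then leave out VEGF and FGF. One-third works on this schedule, but whether withdrawal itself helps flow is unknown, so pilot continued supplementation too.
3. From 48 hours, feed a few chips each with zero, one-third or one-half conditioned medium. Include a control with one-half cell-free DMEM and serum. Keep the remaining supplements at their normal final concentrations.
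4. On day seven, compare dextran perfusion and diameter. Unconditioned vessels should be smooth, continuous and open to flow.
5. If those vessels perfuse poorly, try continued VEGF and FGF first. If they perfuse but one-third fails, lower the fraction. If they perfuse but the cell-free control fails, try conditioning in endothelial medium.

Do not substitute a plate titration of αvβ3 for this pilot. That marker keeps increasing into the dose range where flow becomes unreliable.

Why does a richer mix spoil perfusion? Most likely, tumour-secreted factors keep the vessels sprouting and widening, although serum, spent DMEM or dilution of the EGM-2 could also be to blame.

Book the camera for one-third networks once the pilot shows that they are both widened and consistently perfused.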